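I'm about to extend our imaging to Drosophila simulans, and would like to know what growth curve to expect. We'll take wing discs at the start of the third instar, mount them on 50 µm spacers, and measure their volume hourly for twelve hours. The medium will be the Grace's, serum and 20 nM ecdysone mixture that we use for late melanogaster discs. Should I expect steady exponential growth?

Your recipe is being carried over to a younger stage than the one it was developed for. A medium replaces only some of what a body does, and an omission that mature tissue tolerates, such as failing to remove an inhibitor, may hold younger tissue back over many hours.

Young melanogaster discs can slow in this medium without looking damaged. Extracellular adenosine is probably involved, since it can inhibit fly cell division and larvae normally degrade it. For simulans, I would suspect a curve that starts well and then flattens, though I can't tell you when or how much. A twelve-hour average would then understate growth and conceal the bend.

For melanogaster at about 72 hours after egg laying, the recommendation is adenosine deaminase at 8.3 ng/ml, or 41.5 µl of a fresh 10 µg/ml dilution per 50 ml. It rests on qualitative experience, so pilot it in your species against siblings given vehicle, and plot hourly rates. If the explanation carries over, treated discs should keep growing longer. Methoprene reportedly adds nothing in melanogaster, so try the enzyme before hormones, and before accepting any plateau as natural.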